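Two tryptophans in the protein TDP43 help it splice RNA, independently of its ability to form droplets. Replace all the aromatic residues in its disordered segments to abolish droplets, and those two go as well, making droplets look essential for splicing.

I also read about a bacterial kinase whose tail tyrosines are replaced to prevent phosphorylation. The substitution probably breaks a contact between subunits too, and can reverse the apparent effect on polysaccharide output. Both alterations exceed their brief.

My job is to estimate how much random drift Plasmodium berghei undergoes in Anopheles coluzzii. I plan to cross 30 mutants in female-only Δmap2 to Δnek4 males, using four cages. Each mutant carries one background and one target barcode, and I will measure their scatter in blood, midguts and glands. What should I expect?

I too would be trusting a mutation to do just one job. Male sterility is the intended change, and any effect on the offspring is my lost tryptophan. I would book that effect as drift and probably overestimate the bottleneck's severity.

The reading can't supply the direction, but limited evidence does: Δmap2's barcode holds at 50% in blood, then runs low and erratic in oocysts and sporozoites, possibly through faulty sporozoite development. I'll use Δhap2 and pilot it first, calculating background over background plus target reads in blood, day 12 midguts and day 21 glands. Every cage should stay near half, with scatter resembling blood's, before I estimate drift from the targets.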